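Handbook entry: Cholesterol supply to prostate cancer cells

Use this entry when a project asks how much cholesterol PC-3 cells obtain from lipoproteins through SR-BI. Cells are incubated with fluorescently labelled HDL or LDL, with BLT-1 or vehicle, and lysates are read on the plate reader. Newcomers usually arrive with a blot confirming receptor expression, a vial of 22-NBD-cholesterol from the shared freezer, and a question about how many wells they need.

1. **Choose a carrier-dependent tracer, because this matters more than well count.** Use 21-methylpyrenyl-cholesterol or radiolabelled cholesterol. The NBD probe barely associates with lipoproteins and can conceal SR-BI activity. In micelle-fed Caco-2 cells, expect BLT-1 to spare its signal while lowering pyrene uptake by upwards of 60%.

2. **Compare serum, recombinant albumin and carrier-free medium.** If albumin reproduces the effect of serum, suspect nonspecific entry. Do not select the brightest condition, since even pyrene enters nonspecifically without a carrier and then gives more signal than in serum.

3. **Test NBD before calling it a passive control.** Check its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1. Passive entry is only an inference. High ezetimibe doses can reduce its uptake in Caco-2 cells, and SR-BI deletion can do so in mouse macrophages, although these effects may be off-target or indirect.

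4. **Process all wells alike.** Wash with buffer containing 2 mM taurocholate to remove adhering probe, and lyse in 0.5% SDS. Read excitation/emission at 330/400 nm for pyrene and 470/530 nm for NBD. Make standards in lysate, because fluorescence depends on the probe's surroundings.

5. **Pilot 10 µM BLT-1 with both probes to assess specificity.** Expect pyrene delivery from HDL to roughly halve, with LDL delivery spared. Unchanged NBD alongside that drop supports specific inhibition. If both probes fall, see whether the effect survives removal of SR-BI. If neither does, check the inhibitor and receptor expression.

6. **Calculate replicates last.** Use the responsive tracer's effect and variance, since repetition cannot recover an effect that a probe does not report.

These expectations have a narrow basis, and other labs' results are mixed. Confirm them in your cells, and again after changing the carrier, inhibitor or label position. For esterification or droplet work, prefer NBD, because the pyrene probe is not detectably esterified.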